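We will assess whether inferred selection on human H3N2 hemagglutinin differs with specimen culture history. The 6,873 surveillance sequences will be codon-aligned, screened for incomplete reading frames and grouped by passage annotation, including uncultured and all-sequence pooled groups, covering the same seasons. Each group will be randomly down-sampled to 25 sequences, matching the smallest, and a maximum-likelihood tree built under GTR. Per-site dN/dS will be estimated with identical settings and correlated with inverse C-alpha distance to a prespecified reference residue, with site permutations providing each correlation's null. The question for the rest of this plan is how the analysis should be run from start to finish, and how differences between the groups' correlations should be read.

Let's ask what each step does to the signal. Eggs and cultured cells select variants while growing virus, which is the effect we want to detect. Grouping can blur it, so we should separate egg, MDCK and SIAT1 histories and remember that the pooled group overlaps the others.

Down-sampling looks neutral, but it also discards substitutions. A 25-sequence tree might carry roughly 100 to 300 changes across about 566 codons. Most sites will have none or one, so per-site dN/dS is largely zero or unstable. Correlations will shrink towards zero and vary between draws, plausibly by as much as the differences we seek. Site permutations test each correlation against zero, without testing differences between groups.

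We should therefore drop the 25-sequence cap. After aligning, screening and grouping, we set tiny groups aside and match the rest by season at the largest shared size, ideally several hundred. We then repeat the draws, trees, dN/dS estimates and correlations, checking stability against sample size, and test differences by shuffling passage labels within seasons. Stable differences from uncultured sequences, especially on terminal branches, would support passage adaptation. At 25 sequences, a single draw's ranking is unreliable, and similar correlations would not show that culture has no effect.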